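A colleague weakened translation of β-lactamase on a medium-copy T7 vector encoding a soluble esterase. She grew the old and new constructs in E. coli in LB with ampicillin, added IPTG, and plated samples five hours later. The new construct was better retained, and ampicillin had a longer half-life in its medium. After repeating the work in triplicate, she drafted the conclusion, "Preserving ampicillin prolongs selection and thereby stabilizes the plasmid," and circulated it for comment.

The word "thereby" needs an antibiotic-free control. In induced T7 cultures, a weakened marker can improve retention just as much without ampicillin, and triplicates in the drug cannot reveal this. Induce both constructs with and without it, measure retention as selective over plain colony counts, and compare the new-minus-old gains. Similar gains exclude longer selection as the explanation, whereas a smaller drug-free gain supports a contribution. Meanwhile, report the half-life separately and propose the reduced cost of making β-lactamase as the likelier, unproven cause, however expensive the esterase seems by comparison.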